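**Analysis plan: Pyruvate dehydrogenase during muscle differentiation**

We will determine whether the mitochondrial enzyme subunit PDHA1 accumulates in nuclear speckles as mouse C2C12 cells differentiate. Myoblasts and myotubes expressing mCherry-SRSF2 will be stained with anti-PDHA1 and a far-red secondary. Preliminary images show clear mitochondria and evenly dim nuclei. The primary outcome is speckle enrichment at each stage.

Negative calls will require a parallel, identically stained control expressing GFP-PDHA1, with its mitochondrial presequence removed and epitopes intact. In GFP-enriched speckles, we will calculate background-corrected speckle-to-nucleoplasm ratios for GFP and antibody. We will conclude "no detectable enrichment" only if the antibody follows GFP. If it does not, or no speckles contain fusion, recruitment will remain undetermined.

Neither mitochondrial staining nor anti-mCherry staining will substitute, since both can succeed while a target inside puncta goes unseen. Evidence for such failures is slight, so we will check at each stage.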